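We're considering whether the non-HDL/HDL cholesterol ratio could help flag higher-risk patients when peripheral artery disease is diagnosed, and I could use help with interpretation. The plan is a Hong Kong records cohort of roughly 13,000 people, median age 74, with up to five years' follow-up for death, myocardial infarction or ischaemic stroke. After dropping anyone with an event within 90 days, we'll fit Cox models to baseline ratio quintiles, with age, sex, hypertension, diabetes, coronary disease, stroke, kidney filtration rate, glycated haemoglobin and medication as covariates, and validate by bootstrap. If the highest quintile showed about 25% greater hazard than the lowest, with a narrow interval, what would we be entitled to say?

Cholesterol ratios earned their reputation largely in middle-aged, mostly untreated populations, where one measurement reflects long-term exposure and the outcomes are mainly atherosclerotic. Your patients are older, many will take statins, and many deaths will be nonvascular. Those differences probably weaken the gradient and may bend it, so look at all five quintiles. They do not invalidate a contrast estimated directly in your own cohort.

Illness could also alter cholesterol for much longer than your 90-day exclusion. However, frailty and wasting tend to lower non-HDL cholesterol, putting sick patients in the lowest quintile and shrinking your contrast. Inflammation can lower HDL and push the other way, but to explain the whole result it would need, as a rough illustration, a condition that doubles hazard to affect about 38% of the top quintile against 10% of the bottom, after adjustment. That is unlikely for occult terminal illness. For flagging risk, a ratio that partly reflects ill health is still informative anyway.

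You could say that, among patients who remain event-free at 90 days, the highest baseline quintile is associated with about 25% greater hazard of death, myocardial infarction or ischaemic stroke than the lowest, independently of the covariates you included. That makes the ratio a modest prognostic marker in this population. It would not show that lowering the ratio helps, particularly with smoking unadjusted. The bootstrap supports internal stability, while clinical use would need evidence of improved prediction beyond existing factors and validation in another cohort.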